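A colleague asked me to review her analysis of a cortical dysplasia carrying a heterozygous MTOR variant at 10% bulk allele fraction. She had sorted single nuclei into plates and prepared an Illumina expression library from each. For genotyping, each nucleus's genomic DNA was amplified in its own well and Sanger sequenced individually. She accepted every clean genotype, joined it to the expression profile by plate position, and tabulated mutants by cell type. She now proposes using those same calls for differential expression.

Her single call set is suitable for both purposes.

I would hesitate if the genotypes came from nanopore amplicons of pooled 10x cDNA. There, a valid barcode and a good consensus can still give too many mutants, perhaps because chimeras and tag errors create spurious molecules. One then establishes carrier types using only UMIs also seen for the gene in Illumina data, reserving barcode-only calls for expression comparisons within those types.

Here, however, each genotype comes from genomic DNA amplified and read separately. Templates from different nuclei never share a genotyping reaction, and no barcode or UMI assigns the allele to its nucleus. Demanding a matching MTOR transcript would only discard good genotypes. She can finish with the ordinary steps.

1. Confirm that empty wells gave no product and that plate maps agree between the DNA and RNA preparations.
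2. Exclude unreadable traces, poor expression libraries and likely doublets. Record failed genotypes as missing.
3. Call a nucleus mutant when its trace clearly shows the variant. Estimate allelic dropout from germline heterozygous sites if possible, since dropout makes some carriers look like reference nuclei.
4. Compare the overall mutant fraction with twice the bulk allele fraction, about 20%, allowing for dropout, tissue sampling and sorting.
5. Report the mutant proportion for each cell type with its denominator and confidence interval. Leave types with few nuclei unresolved.
6. Retain any mutant microglia that pass the same quality checks. Their status is debated, and single-nucleus DNA is the appropriate evidence.
7. Compare mutant and reference nuclei within each adequately sampled carrier type, accounting for plate and correcting for multiple testing.

I recommended that she go ahead as proposed.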